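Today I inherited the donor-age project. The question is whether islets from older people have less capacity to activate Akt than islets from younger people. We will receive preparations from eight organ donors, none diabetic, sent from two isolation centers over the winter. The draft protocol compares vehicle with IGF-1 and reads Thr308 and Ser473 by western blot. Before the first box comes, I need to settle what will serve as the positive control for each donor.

If I rushed this, I could blame age for a flat response that really reflects handling. Transported human islets are often insensitive to insulin and IGF-1 even when the donor was healthy. Chronically active mTOR/S6K1 contributes by suppressing IRS proteins, and since those sit below the receptor, I cannot count on a bigger dose. My control has to ease that feedback while the ligand is present.

I will rest each preparation overnight at 37°C in CMRL-1066 containing 10% serum and roughly 5 mM glucose, then handpick 150 islets into 1 mL per condition without starving them. The four arms will be vehicle, IGF-1 at 100 ng/mL, the mTOR-damping sensitizer MSDC-0160, and both together as the positive control. With the first donor I will try 10, 20 and 50 µM sensitizer and keep the lowest that clearly raises both sites in combination. Treatment lasts 90 minutes at 37°C, followed by a cold wash and sonication in lysis buffer with protease and phosphatase inhibitors.

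Lithium stays out, since it can prevent the rescue. I will pass over rapamycin too, as it reverses poorly and can inhibit mTORC2, which phosphorylates Ser473.

For each site I will calculate phospho-Akt over total Akt, relative to that donor's vehicle. Resistant islets should give more with the combination than with vehicle or IGF-1. Phospho-S6 (Ser235/236) over total S6 should fall, or else my dose needs another look. An extra well pretreated with LY294002 should lose the Akt rise.

I should not promise that this will work, because the evidence is limited and other groups' findings are inconsistent. My pilot will establish the effect here and include starved islets given a brief IGF-1 pulse. Should ligand alone work consistently, I can drop the sensitizer.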